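Where does the water go when an athlete drinks concentrated milk? The rehydration literature I have been reading often treats whatever doesn't emerge as urine as retained. But unabsorbed carbohydrate holds water in the bowel, and that water leaves in stool while still being credited to the drink.

Seaweed chemists have a related trouble. They add calcium to a mild extract, weigh the precipitate and call it alginate, although other polysaccharides come down too. Only analysis of its composition shows how little is alginate. In each case, a mixed quantity has been named after one ingredient.

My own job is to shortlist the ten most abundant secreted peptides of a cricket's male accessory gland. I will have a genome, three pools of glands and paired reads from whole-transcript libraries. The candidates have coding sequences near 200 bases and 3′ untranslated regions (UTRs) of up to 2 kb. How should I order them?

One expression value per gene would be just such a mixture. It would lump coding reads with UTR reads, as the precipitate lumps alginate with everything else. In ants, some peptide genes carry most of their reads in a long 3′ UTR, and nobody knows why. Whole-transcript abundance can then put a scarcely produced peptide near the top. For crickets this is only a suspicion, but it could cost me places on a short list.

So I will rank on coding-sequence depth: aligned bases between verified start and stop codons, divided by that length, with overlapping mates counted once and each library normalised. Then I will plot coverage for every leader, compare UTR depth with coding depth, and check that the mature peptide region has reads.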